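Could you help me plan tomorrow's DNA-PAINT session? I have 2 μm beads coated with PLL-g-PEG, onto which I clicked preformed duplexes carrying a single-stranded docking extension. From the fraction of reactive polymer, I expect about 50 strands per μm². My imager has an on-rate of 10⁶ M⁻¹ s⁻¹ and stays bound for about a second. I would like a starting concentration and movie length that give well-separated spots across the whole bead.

Every docking site that imagers can reach produces events at a rate of about k_on × c, so the blinking follows the accessible site number. That number can fall about a thousandfold below nominal capacity when streptavidin beads are saturated with biotinylated linker and docking strands are hybridized afterward. Those beads need their sites determined by event counting and kinetic simulation.

You attached preformed duplexes to PLL-g-PEG by click chemistry. There is no saturated streptavidin layer and no hybridization step on the bead, and this preparation can give roughly the expected counts. Go ahead and plan from your design density.

A 2 μm sphere has an area of about 12.6 μm², giving roughly 630 sites. At 500 pM, expect 630 × 10⁶ × 5 × 10⁻¹⁰, or about 0.3 events per second per bead. With one-second binding, spots should seldom overlap. Record for 30 minutes at 100 ms per frame, which gives 0.9 events per site. Use HILO and an astigmatic lens to cover the sphere, include a noncomplementary control as usual, and reduce the concentration if spots crowd together.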